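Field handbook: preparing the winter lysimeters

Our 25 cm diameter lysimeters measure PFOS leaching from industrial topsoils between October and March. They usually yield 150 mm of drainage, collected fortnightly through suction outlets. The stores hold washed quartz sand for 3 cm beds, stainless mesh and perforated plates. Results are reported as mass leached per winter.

1. Multiply bed thickness in centimetres by 65 mm to estimate the drainage needed for PFOS breakthrough. Air-water interfaces in drained sand retain it, so 3 cm could mask the entire winter.
2. If the answer exceeds about 15 mm, a tenth of seasonal drainage, support the soil on mesh and plate alone.
3. Compare PFOS with a conservative tracer under slow, unsaturated flow. The estimate is uncertain severalfold, the mesh design is unvalidated, and saturated checks hide retention.
4. Extract any underlayer with its pore water afterwards, because its PFOS belongs in the leached total.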